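A quick look at falling duct and proliferation markers would suggest that pancreatic organoids kept on dexamethasone and picropodophyllin are maturing well. In fact, although these drugs start the return to digestive enzyme production, continued exposure hinders its completion, for reasons unknown. Those markers fall under good and poor schedules alike.

Lettuce carrying the pigment reporter RUBY invites a similar misjudgement. Deep red plants can be vigorous and bear yellow pollen, yet yield hardly any selfed seed, possibly because the pigment is costly to make. In both systems, the feature observed demands less of the organism than the result desired. Apply this to the following case.

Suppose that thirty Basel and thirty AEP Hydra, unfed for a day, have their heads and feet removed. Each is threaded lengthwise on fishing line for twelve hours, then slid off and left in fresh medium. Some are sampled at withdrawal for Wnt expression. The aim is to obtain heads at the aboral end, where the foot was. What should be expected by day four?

The design samples the beginning of a long sequence, and a beginning can look normal whatever obstacles lie ahead. Wnt expression is the counterpart of the falling markers and yellow pollen, while a head corresponds to enzymes or seed. Wnt genes will probably rise in both groups, encouraging a forecast of many heads.

Expect few or none, for two reasons particular to Hydra. One is strain: after transverse wounding, Basel and 105 produce ectopic heads and AEP does not, although all induce Wnt genes. AEP probably fails after lengthwise wounding as well. The other applies even to Basel, in which the regenerating oral end probably recovers its inhibitory ability first and suppresses the opposite wound.

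To obtain aboral heads, use Basel and cut off the oral half when the twelve hours of threading end. Include transversely impaled Basel lacking head and foot as a positive control, and judge every group by ectopic tentacles per animal on day four.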